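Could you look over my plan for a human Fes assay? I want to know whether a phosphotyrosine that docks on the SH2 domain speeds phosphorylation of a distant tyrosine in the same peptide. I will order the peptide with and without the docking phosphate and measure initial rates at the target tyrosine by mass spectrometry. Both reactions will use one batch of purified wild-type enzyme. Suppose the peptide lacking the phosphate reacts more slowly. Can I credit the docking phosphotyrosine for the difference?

Yes, you can. Attribution becomes difficult when binding is removed by mutating the enzyme, because the Fes SH2 domain also supports catalysis by touching the kinase domain. The pocket mutation R483M shifts NMR signals on that contact surface in the isolated SH2 domain, even with no ligand present, so its low activity has two possible explanations.

Your reactions both contain the same wild-type Fes. There is no mutation to disturb the contact, and the only thing you vary is the phosphate on the peptide. The ordinary comparison therefore answers your question.

Measure the concentrations of both peptide stocks and set up parallel reactions with equal peptide, enzyme and ATP in the same buffer. Take several early time points, quantify phosphorylation of the target tyrosine against a standard for each product, and fit the linear part of each curve. Compare the slopes across replicates.

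If the peptide without the docking phosphate is reproducibly slower, report that this phosphotyrosine promotes phosphorylation of the distant site. Go ahead and order the pair.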